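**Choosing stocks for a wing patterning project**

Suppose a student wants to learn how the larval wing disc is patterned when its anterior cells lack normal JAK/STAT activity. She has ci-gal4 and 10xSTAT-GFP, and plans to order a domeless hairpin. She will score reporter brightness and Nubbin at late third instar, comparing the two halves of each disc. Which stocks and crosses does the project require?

Reporter brightness arises from cells responding to secreted Unpaired, whose expression the pathway itself restricts. Anterior dome RNAi therefore increases ligand production, raising posterior signalling and inducing ectopic wing. Comparing halves hides this response and exaggerates the knockdown. The student should order UAS-domeΔCYT, a truncated receptor that inhibits anteriorly without ectopic wing when driven by ci-gal4 at 25 °C. It is considered milder, so she should confirm that anterior GFP falls. She should also raise a driver-only cross in parallel, image it identically, and normalize each compartment to its counterpart in those discs.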